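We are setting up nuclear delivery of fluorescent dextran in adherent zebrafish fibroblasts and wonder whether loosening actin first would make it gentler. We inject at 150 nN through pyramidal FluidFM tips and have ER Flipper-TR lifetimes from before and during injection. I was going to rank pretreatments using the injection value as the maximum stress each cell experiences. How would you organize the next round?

Replace the pyramids with sharpened cylinders before ranking pretreatments. A pyramid's exit probably adds stress, pushing envelope and ER lifetimes past your supposed maximum. Pyramids can also make actin treatments look alike, whereas cylinders press more locally and leave without that extra rise.

Add an image immediately after the tip comes out, and subtract the final lifetime recorded with it inside. A positive value beyond drift and continued creep means injection was not the peak. This is unconfirmed in fish cells, so first try both shapes at similar stiffness.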